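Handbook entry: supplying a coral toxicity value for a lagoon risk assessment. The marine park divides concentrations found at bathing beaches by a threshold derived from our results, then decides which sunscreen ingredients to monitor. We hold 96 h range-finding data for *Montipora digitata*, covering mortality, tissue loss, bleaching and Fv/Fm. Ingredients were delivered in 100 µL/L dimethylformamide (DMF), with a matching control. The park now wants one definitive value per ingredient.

1. Treat the existing values as provisional. DMF can provoke ejection of mesenterial filaments (digestive threads) below 100 µL/L, although the four recorded endpoints can remain unchanged at fifteen times that level. A normal-looking control therefore cannot show that the park's threshold would come from otherwise unstressed corals.

2. Prepare definitive exposures without solvent, which removes that doubt. Stir excess ingredient with seawater in glass for 48 h or longer at test temperature. Allow at least an hour of settling and recover the central 80% by glass pipette, leaving particles behind. Very hydrophobic or unstable ingredients may require passive dosing or flow-through instead.

3. Dilute this saturated stock with seawater, using the range-finder for spacing, because bleaching can begin hundreds of times below lethal levels.

4. Where DMF cannot be avoided, equalize it at about 6 µL/L or less. Examine seawater and solvent controls by stereomicroscope for ejection and deep polyp retraction. If either is commoner with DMF, reduce it and tell the park the value may be confounded. Evidence is limited to one clone, no safe dose is known, and effects on other chemicals' toxicity are untested.

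5. House six fragments per group separately for independence. Include 38 µg/L nominal copper to confirm that bleaching is detectable. It should spare survival and Fv/Fm.

6. Renew at 48 h and analyse fresh and aged water, renewing more often if losses exceed 20%. When 100 × measured/nominal falls outside 80–120%, use mean measured concentrations, since overstated exposure understates risk.

7. Measure bleaching as greyscale brightness gained between standardized photographs, scaled across the experiment as 100 × (value − minimum)/(maximum − minimum).

8. Confirm negative control health against the proposed limits: no deaths, at most one fragment losing tissue, initial Fv/Fm of at least 0.45 and scaled bleaching no higher than 30%.

9. Send the lower of the bleaching EC50 and the LC50, so that the more sensitive response drives the decision.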